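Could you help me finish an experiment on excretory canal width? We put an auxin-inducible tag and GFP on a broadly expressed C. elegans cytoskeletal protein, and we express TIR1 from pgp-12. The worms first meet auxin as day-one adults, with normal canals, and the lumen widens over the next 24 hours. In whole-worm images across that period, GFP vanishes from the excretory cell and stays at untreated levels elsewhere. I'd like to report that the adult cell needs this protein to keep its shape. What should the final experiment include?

A hasty verdict would reject your result because it uses pgp-12, and send you off to rebuild good strains. That promoter, like glt-3, does drive reporter expression in other embryonic tissues. This matters when a phenotype at hatching is used to locate gene action, and such work needs confirmation with a cleaner driver, such as T28H11.8.

Your depletion starts in adults whose canals have formed normally. You have also watched where the protein disappears over the whole treatment, which verifies the driver at the stage that matters. Keep your strain and run the standard experiment.

1. Synchronize the animals and divide day-one adults between auxin and vehicle plates, keeping food and temperature the same.
2. Treat tag-only and TIR1-only animals in parallel. These reveal any effect of the tag, the driver or auxin itself on the canals.
3. Record lumen width in every group before treatment, so that you have a measured baseline.
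4. Image at fixed times through the 24 hours with constant settings. Quantify GFP in the excretory cell and its neighbors to put numbers on the loss you have already seen.
5. Measure width at the same anatomical positions in coded images. Average the positions within each worm, since they are not independent observations.
6. Repeat on separate days, and report the difference between auxin and vehicle with a confidence interval, alongside the same comparison for each control strain.

If widening requires the tag, TIR1 and auxin together, you can state that the protein is required cell-autonomously to maintain the adult lumen. Put the depletion images next to the width measurements so that readers can see both the location and the timing.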